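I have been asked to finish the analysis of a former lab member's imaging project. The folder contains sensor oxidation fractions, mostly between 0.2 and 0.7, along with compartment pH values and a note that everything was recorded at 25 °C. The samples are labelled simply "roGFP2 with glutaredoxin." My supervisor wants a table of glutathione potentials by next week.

Above all, I must identify the exact construct from its plasmid map and use its own midpoint. For N-terminal GRX1-roGFP2, that is about −290 mV. Free roGFP2's familiar −280 mV would leave every entry roughly 10 mV too oxidizing, because an attached domain can change disulfide stability even though catalysis cannot. Then I can convert each fraction x with E = midpoint + 12.85 ln[x/(1 − x)] − 59.16 × (pH − 7). The shift is not widely confirmed, so I would like to titrate our fusion beside the free sensor. A different linker or orientation would make that essential.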